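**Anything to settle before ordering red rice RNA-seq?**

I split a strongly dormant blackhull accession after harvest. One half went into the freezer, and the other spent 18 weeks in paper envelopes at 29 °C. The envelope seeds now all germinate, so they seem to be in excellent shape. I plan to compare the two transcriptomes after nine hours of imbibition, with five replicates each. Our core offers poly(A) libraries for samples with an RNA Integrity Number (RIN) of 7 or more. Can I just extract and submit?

**Best answer**

Talk to the core first, because that rule could exclude all your envelope seeds. A few months of warm, dry afterripening can lower RIN by about two units while germination remains complete. Neither a short warm soak nor several cool, wet days can be relied on to restore it. Storage damage and the breakdown of stored transcripts are both plausible causes, but neither is proven.

Here is what I would do.

1. Make a separate forecast for each half. If dormant seeds give 8 to 9, budget for 6 to 7 in the others. The evidence for that size is narrow, so run a pilot on your own accession.
2. Get agreement now that samples near 6 will be processed. Choose a library method that tolerates them, such as plant rRNA depletion with random priming, and use it for both halves. This is the step that saves the experiment.
3. Put both halves in every extraction batch. Good dormant RNA beside consistently lower afterripened RNA, from seeds that germinate fully, points to the treatment. Extracting again will probably just use up seed. Do troubleshoot if the dormant scores also drop, replicates jump around or values are well under 6.
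4. Add a second incubation for both halves, such as about a week at 10 °C, and confirm that nothing germinates. This gives you another low-RIN group to compare. Simply regressing out RIN is risky, since it follows dormancy status and can take your signal with it.
5. When reads arrive, compare the number of genes detected, the most abundant transcripts and the clustering. If the first two are stable and only one afterripened group separates strongly, degradation is unlikely to explain the separation. Particular transcripts could still be biased.
6. Be careful about calling every difference a dormancy gene. Raised fermentation and respiration transcripts might reflect seeds recovering from storage.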